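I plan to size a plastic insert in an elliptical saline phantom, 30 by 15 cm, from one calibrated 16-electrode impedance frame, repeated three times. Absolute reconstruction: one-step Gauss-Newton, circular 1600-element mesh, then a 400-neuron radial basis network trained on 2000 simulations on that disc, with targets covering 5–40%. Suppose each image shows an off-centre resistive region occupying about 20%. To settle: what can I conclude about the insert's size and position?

Let's imagine that we report 20%, all three frames agree, and the insert turns out to be a different size and somewhere else. Which step could have let us down unnoticed? Calibration checks the electronics and repetition checks noise, but neither checks that the model has the shape of the tank.

We are measuring an ellipse twice as long as it is wide and explaining its voltages with a disc. Boundary voltages depend strongly on electrode spacing and the width of the conducting path, and only weakly on the interior. For the mismatch to be harmless, its voltage error would have to be well below the insert's signal. A shape error of a few percent can already disturb absolute images, and ours is 2:1, so we should expect an error comparable to or larger than that signal. We have no reference frame to cancel it, and Gauss-Newton can only explain it by inventing conductivity structure.

Could the network repair that? It has only seen discs, so it has learned nothing about shape error. Every training example also contained a target covering 5–40%, so it may well turn an unfamiliar artefact into a tidy, mid-sized object. An off-centre position gives some hint of real asymmetry, since a perfect empty ellipse should produce symmetric artefacts, but the insert's contribution is mixed with those artefacts and then distorted.

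So we can't conclude either that the insert covers 20% or that it lies where the image puts it. We most likely have a reproducible image heavily shaped by the wrong geometry. Let's first run saline alone through the same pipeline, expecting spurious structure. Then we rebuild the mesh with the measured ellipse and electrode positions, retrain with empty cases included, and check known inserts at known positions. Subtracting a saline frame would also help, but sizing still needs the correct boundary.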